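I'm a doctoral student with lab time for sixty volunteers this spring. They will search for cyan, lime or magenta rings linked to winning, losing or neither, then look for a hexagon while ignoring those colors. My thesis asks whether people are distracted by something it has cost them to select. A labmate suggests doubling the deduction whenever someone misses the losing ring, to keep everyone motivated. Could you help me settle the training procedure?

Doubling the deduction would make each detection a saving, so your losing ring would become worth finding. You can do without it, because volunteers told merely that they can win or lose tend to keep answering, with only somewhat lower accuracy for that ring.

Set mistakes and timeouts to zero throughout. Let a correctly reported losing ring take away 10¢ 80% of the time and award 10¢ otherwise. Mirror this for the winning ring, and attach nothing to the third. Selecting the loser now costs 6¢ on average.

Keep three counters of correct reports, and let the lowest determine the next ring, picking randomly when tied. This stops the loser from being selected less often.

In the hexagon task, your reference is the neutral ring. Show that the winner slows people, compare it with the loser, and evaluate loser versus neutral with a Bayes factor.

At debriefing, ask why money came and went. Test whether mentioning color interacts with distractor type, since anyone watching for the loser to avoid answering should later be distracted by it.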